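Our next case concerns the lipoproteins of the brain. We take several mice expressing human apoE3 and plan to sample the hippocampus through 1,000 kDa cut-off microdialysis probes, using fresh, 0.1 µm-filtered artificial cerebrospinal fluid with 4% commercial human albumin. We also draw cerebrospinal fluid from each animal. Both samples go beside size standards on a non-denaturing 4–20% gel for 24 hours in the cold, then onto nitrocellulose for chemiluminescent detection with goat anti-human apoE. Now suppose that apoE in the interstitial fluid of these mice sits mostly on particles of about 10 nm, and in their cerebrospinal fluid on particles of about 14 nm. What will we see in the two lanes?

Let's follow the particles from brain to blot. A 10 nm lipoprotein corresponds to roughly 200–400 kDa, so it can cross a 1,000 kDa membrane, although recovery will be low. The probe favours smaller particles and could under-represent a larger minority. Here, though, most interstitial apoE is already on 10 nm particles, so sieving should mainly trim the upper edge of the distribution. The cerebrospinal fluid is drawn directly and avoids that filter.

Next we ask whether the albumin brings its own apoE, since it comes from human plasma and our antibody would recognise it. A 0.1 µm filter would not remove lipoproteins. Plasma contains roughly 40 µg/mL apoE at about this albumin concentration, so carryover of around a thousandth could rival a dilute dialysate. However, commercial albumin is fractionated away from lipoproteins and usually heat-treated. Traces are possible, but enough surviving as a discrete particle population to dominate the blot is the less likely outcome. A lane of unused perfusate checks this easily.

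We also have a lot of albumin on the gel, roughly 400 µg per 10 µL. During a 24-hour run, particles approach positions set by pore size, and albumin monomer, at about 7 nm, moves beyond our particles. Its bulk and oligomers may broaden or bend the dialysate band, so we keep the load modest. That is unlikely to erase a separation as large as 10 versus 14 nm.

We should therefore see a broad apoE band around 10 nm in the dialysate lane, near or somewhat above the position of catalase, and a band higher up, around 14 nm, in the cerebrospinal fluid lane, between ferritin and thyroglobulin. The dialysate band will probably be much fainter and need a longer exposure. The difference in position reflects the real size difference, while the difference in intensity largely reflects probe recovery.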